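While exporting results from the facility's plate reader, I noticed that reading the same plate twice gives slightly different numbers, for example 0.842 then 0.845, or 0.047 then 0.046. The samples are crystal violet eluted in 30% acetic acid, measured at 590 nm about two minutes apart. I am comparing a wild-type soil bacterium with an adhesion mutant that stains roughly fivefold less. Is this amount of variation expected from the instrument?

Yes, that is normal. Differences of 0.001 to 0.003 absorbance units are typical of a plate reader working properly, and come from detector and lamp noise, tiny shifts in plate position and movement of the meniscus. Your higher reading changed by about 0.4%, and the lower one by a single step in the last displayed digit. Both are negligible beside a fivefold difference.

Use either the first read or the average of the two, and do the same for every plate. Repeat reads count as one measurement, so your error bars should come from independent cultures, ideally at least three grown on different days, with the replicate wells averaged for each.

Subtract the mean of uninoculated wells that went through the same staining and elution before calculating the ratio, since background can noticeably shrink the apparent difference when one strain stains weakly. You can carry on with the export as it is.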